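Dear Mira,

A hasty reader of a nanovial assay would call every antibody-positive cell a secretor. Each tiny open particle holds one cell and captures its output, but during loading, stray antibody crosses the shared liquid and sticks to other particles. Wherever a lasting product can travel, recipients can pass for producers.

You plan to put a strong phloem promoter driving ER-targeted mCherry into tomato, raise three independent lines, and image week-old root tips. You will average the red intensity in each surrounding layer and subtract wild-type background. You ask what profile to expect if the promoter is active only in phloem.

Your phloem corresponds to the secreting cells, and plasmodesmata to the shared liquid. I suspect you will see a fading halo and credit the surrounding layers with weak transcription.

In Arabidopsis roots, ER-targeted mCherry constructs can also yield free mCherry that moves between cells, creating just such a gradient in line after line. Tomato needs checking. The nanovial remedy, a soluble blocker, cannot reach protein passing directly between cells, so you must recognise the recipients instead.

Expose for the dim cells and take thin sections through their nuclei at high magnification. Filled nuclei and cytoplasm indicate free protein, while source cells should show an ER network around a dark nucleus. Assign expression only where that network is clear. Then drive ER-targeted CFP from the same promoter; at comparable sensitivity, a borrowed halo should disappear.

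Best wishes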